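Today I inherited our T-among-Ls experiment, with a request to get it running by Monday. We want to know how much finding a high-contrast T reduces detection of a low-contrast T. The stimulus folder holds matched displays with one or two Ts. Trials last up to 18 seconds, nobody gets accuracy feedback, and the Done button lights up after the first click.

I keep coming back to that button. It tells people a first T must exist, so they will grind on until they get one, yet nothing holds them for a second. My baseline, the product of the lone-T hit rates, would rise while the both-found rate stayed put. I would mistake the wider gap for extra second-target misses.

I'll enable Done from display onset, write "Expect zero, one or two Ts," and add some all-L displays. I can't predict how much this matters here, so I'll check that pilot volunteers actually quit some trials without clicking.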